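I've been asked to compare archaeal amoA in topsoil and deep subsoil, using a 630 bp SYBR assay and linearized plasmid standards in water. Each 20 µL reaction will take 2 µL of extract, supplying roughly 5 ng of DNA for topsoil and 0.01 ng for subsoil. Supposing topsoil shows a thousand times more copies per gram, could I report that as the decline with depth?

Only one of my two groups resembles the calibrators in background. A calibration error cancels from a ratio only when both groups share it, so here I can't count on cancellation.

Subsoil wells, at 0.0005 ng/µL, will be DNA-poor like the standards, while topsoil wells will be DNA-rich. If those amplify faster, topsoil alone will be overcounted and the decline exaggerated.

With long SYBR amplicons, scant total DNA can reduce efficiency sharply without the standard curve revealing it. I couldn't defend the thousandfold figure as planned. I'll add pUC19 at 0.05 ng/µL final to the shared master mix, because supplementing just the standards would leave the subsoil mismatched. Before reporting a ratio, I'll confirm from individual amplification curves that standards, topsoil and subsoil have similar efficiencies.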